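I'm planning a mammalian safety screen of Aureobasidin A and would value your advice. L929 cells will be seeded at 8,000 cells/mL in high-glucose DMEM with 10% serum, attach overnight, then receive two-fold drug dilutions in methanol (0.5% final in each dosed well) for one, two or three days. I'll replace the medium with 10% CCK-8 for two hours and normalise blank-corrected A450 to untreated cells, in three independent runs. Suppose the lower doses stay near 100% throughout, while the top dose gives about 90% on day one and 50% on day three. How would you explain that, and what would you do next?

CCK-8 measures dehydrogenase activity, so the signal reflects cell number multiplied by activity per cell. At your sparse seeding density, the controls should keep growing through day three, and any slowing of growth will compound.

I did wonder about methanol, since you normalise to untreated cells. But the lower doses contain the same 0.5% and stay near 100%, so the solvent doesn't explain the drop. Replacing the medium also makes direct interference with the dye unlikely.

I'd read this as a real, time-dependent effect of Aureobasidin A at the top dose, which is roughly your three-day IC50, with no detectable effect at the lower doses. L929 cells double about once a day, so losing just one doubling over three days would give 50% without any cell dying.

Next, I'd check whether the blank-corrected signal at that dose rises or falls over time, and add cell counts with live/dead staining to separate slowed growth from killing. Then extend the doses upwards, as solubility allows, and compare the IC50 with the antifungal MIC to estimate selectivity.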